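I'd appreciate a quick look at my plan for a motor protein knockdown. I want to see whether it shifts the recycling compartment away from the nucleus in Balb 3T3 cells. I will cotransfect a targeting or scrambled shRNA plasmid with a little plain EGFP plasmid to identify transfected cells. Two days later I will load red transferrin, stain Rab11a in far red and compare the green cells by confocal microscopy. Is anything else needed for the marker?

No, your marker is fine. The fluorescent constructs to worry about in these cells are PI3P probes such as EGFP-2xFYVE and the p40phox PX domain. Two days of either removes the central recycling compartment without changing transferrin release, so they call for their own imaging controls. That effect depends on binding PI3P. Plain EGFP does not bind the lipid and leaves the Rab11a cluster intact.

Transfect the targeting and scrambled groups together, using equal amounts of EGFP plasmid, and confirm the knockdown in a parallel well. Load transferrin for 45 minutes, fix, and stain Rab11a. Acquire stacks with identical settings through the whole cell, as the cluster sometimes sits below the nucleus. With sample identities hidden, score a few dozen green cells per group for central Rab11a and transferrin, and measure how far each signal lies from the nucleus. Repeat in independent transfections, ideally with a second targeting shRNA.

Keep EGFP as your marker and read the result against the scrambled control.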